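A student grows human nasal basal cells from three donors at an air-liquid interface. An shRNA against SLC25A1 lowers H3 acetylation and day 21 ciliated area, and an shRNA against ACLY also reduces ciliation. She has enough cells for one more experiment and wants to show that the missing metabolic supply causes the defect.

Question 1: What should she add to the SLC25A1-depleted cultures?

Answer: She should add citrate and express SLC13A5, since airway basal cells have little of this importer. She should compare transporter-bearing cells with and without citrate and verify that their citrate content increases. Partial recovery is likely with both components, and none with the importer alone.

Question 2: Why not simply generate acetyl-CoA using ACSS2 and acetate?

Answer: That treatment will probably leave fewer ciliated cells than the knockdown alone, even though ACSS2 increases cellular acetyl-CoA. ACLY and ACSS2 may serve different pools, which extraction mixes together. She should therefore judge success by FOXJ1 promoter accessibility and H3K27 acetylation near day 2, followed by ciliated area on day 21.

Question 3: If citrate helps and the acetate route hurts, what can she conclude?

Answer: Taken with the ACLY result, this supports a need for the citrate route in this fate decision. It does not establish separate pools or extend to other tissues. Excess ACSS2 could itself be damaging, which she can examine by varying enzyme and acetate independently in control and depleted cells.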